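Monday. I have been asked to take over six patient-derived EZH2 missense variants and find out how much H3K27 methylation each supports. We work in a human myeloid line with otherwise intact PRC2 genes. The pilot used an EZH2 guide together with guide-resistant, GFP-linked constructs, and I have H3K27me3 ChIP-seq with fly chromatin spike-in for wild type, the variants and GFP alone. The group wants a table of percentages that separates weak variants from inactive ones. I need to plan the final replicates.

The table depends most on what I call zero, and GFP alone is a doubtful choice. These cells still have EZH1. Its protein level can rise after EZH2 knockout and fall on rescue with either active or inactive EZH2, perhaps because the two compete for PRC2 partners. The GFP cells may thus have methylation that my variant lines lack. I need a catalytically dead rescue for 0%.

If GFP alone lies a fraction f of the way from dead to wild type, using it turns a true activity a into (a − f)/(1 − f). Supposing f were 0.15, a 15%-active variant would look inactive, which is exactly the distinction I must get right.

1. I will make Y731F, checking the numbering against our isoform.
2. I will run dead, wild-type, variant, GFP-only and control-guide arms together in bulk cells, delivering guide and rescue at once.
3. I will sort for matched, near-endogenous expression on day 7 and harvest on day 14.
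4. I will confirm expression by western and assembly by co-immunoprecipitation for every construct, including Y731F, and blot EZH1 in all arms.
5. I will take S as the spike-in-normalized signal over one fixed set of targets.
6. Within each replicate, I will compute 100 × (S_variant − S_dead)/(S_WT − S_dead).
7. I will list GFP alone separately on that scale, which gives me f.

Wild type should resemble the control-guide cells, and EZH1 should be similar across rescues. An unstable or non-assembling variant could leave EZH1 high and imitate partial activity, so I will flag it and compare it with GFP alone. A zero score will not prove a broken active site, because lost nucleosome contact can look the same.

Support for the baseline gap is limited to one cell line, and the EZH1 link is correlative. If my dead and GFP arms coincide, I can use either.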